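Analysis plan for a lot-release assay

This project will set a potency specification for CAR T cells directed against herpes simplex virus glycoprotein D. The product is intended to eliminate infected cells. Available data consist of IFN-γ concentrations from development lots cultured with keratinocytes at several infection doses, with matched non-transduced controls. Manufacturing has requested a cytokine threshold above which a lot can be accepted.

No threshold will be set until the stimulus has been investigated. Glycoprotein D occurs on free virions, whose numbers increase with infection dose, so a lot could pass by responding to particles while acting poorly on cells. Whether this receptor responds to particles is unknown.

The primary analysis will use target-free wells. Product, irrelevant CAR and non-transduced cells will be plated at 50,000 per well with purified virions at zero and 0.5–8 infectious units per cell. Anti-CD3/CD28 will serve as the positive control, and supernatants will be harvested at 24 hours. A product-only response to virus will be classified as virion recognition.

Supporting analyses will proceed as follows.

1. Released genomes will be quantified by qPCR for every infection dose. Similar IFN-γ in cocultures and genome-matched virion wells will mean that particles could account for the signal. No subtraction will be applied, because additivity cannot be assumed.

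2. The assay day will be selected from surface staining of unpermeabilised keratinocytes.

3. Lysis will be assessed with an existing luciferase reporter virus. The index will equal supernatant luciferase after six hours with T cells divided by that from infected wells without them. Values above non-transduced controls will indicate recent lysis. Uninfected glycoprotein D transfectants will test activation by cell-bound antigen.

4. Reductions in viral load will not be scored as killing. Soluble effects will be assessed by moving cell-free coculture medium to separate infected monolayers, with and without cytokine-neutralising antibodies.

5. Suppression will be assessed across doses using targets bearing an unrelated antigen and its corresponding CAR. Masking of suppression by virions will be treated as a hypothesis.

If virions activate the product, coculture IFN-γ will be reported as a response to cellular antigen, particle antigen or both. The specification will then rest on specific lysis of targets with confirmed surface antigen.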